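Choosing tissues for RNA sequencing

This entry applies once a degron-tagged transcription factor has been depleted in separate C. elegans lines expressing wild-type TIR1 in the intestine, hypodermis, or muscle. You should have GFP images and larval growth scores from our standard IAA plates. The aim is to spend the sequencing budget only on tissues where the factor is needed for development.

1. Before dropping a tissue, test its line separately on 4 mM IAA and 4 mM K-NAA. Phenotypes can differ, and GFP loss does not predict the stronger auxin. How often this happens is unknown.
2. Include matched ethanol and plain plates, and run TIR1-only parents throughout, to expose toxicity.
3. Keep the tissue if either auxin reproducibly arrests larvae with healthy controls, because one positive suffices. Use that auxin for sequencing.
4. Drop it only after normal development and verified depletion on both, or you may discard a relevant tissue.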